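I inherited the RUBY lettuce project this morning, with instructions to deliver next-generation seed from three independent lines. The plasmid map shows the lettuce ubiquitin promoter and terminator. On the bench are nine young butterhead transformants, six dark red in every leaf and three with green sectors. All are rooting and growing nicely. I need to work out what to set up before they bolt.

I am tempted to keep the three darkest and wait, since lettuce selfs. But with this cassette, that color means I should budget only 0–50 selfed seeds per plant, rather than a thousand. Good growth won't reassure me, and neither will yellow pollen. The defect seems to be on the male side. Pigment cost might explain it, although that is unproven.

So my urgent job is getting pollen ready. I will sow wild type today and again at intervals to cover the flowering period. As soon as a red plant blooms, I will wipe donor pollen on its stigmas, mark those heads with thread, and pick them about a fortnight later. The rest can self. Little is known across cultivars, so I will tally the two harvests separately.

To deliver three lines I should keep all six, plus the sectored plants as likely fertile reserves. I will tell the group to expect tens of seeds per line. If they need hundreds, I will propose the milder Arabidopsis ubiquitin 10 promoter and pea RBCS terminator.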